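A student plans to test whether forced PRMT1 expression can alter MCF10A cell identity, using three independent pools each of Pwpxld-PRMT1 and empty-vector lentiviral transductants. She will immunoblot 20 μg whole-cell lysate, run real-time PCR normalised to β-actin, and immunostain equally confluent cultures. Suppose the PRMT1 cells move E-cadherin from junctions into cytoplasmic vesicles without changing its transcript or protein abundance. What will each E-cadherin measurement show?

I'll start with what each method responds to. Real-time PCR counts transcripts, a whole-cell immunoblot pools protein from every compartment, and immunostaining preserves location. Moving the same amount of E-cadherin from junctions into vesicles should therefore register only in the images.

I do wonder whether lentiviral expression could push PRMT1 far beyond the levels found in breast cancers. It could, and that would limit any claim that tumours behave this way naturally. But she is asking what forced expression can do, and the relocation is given, so the dose doesn't alter what these measurements will show. The empty-vector pools account for transduction itself.

Could extraction turn a change of location into an apparent change of amount? Junctional E-cadherin is partly anchored to the cytoskeleton, so a mild detergent extraction with the pellet discarded could favour the vesicular form. That would require a substantial junctional fraction to be left behind, which is unlikely with a properly solubilised whole-cell lysate. I also consider cell density, since sparse MCF10A cells form poorer junctions, but she is comparing equally confluent cultures.

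So I expect the PCR to show the same E-cadherin transcript level relative to β-actin in both sets of pools, with a fold change near one. The immunoblot should show a full-length band at about 120 kDa of similar intensity in both. With ordinary fixation and permeabilisation, immunostaining should show continuous outlines at cell contacts in the empty-vector cultures, and weaker or broken outlines with cytoplasmic puncta in the PRMT1 cultures. The three results would agree with one another: E-cadherin has been redistributed without any change in its expression, and only the staining reveals it.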